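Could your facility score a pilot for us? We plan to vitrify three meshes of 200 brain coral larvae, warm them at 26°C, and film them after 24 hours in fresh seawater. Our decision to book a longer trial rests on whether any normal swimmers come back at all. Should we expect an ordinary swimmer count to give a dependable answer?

The usual concern is that larvae moving just after warming die overnight, but you are already waiting a day.

Counts taken after harsh treatment can also swell when individuals break into living parts. Vitrified coral larvae apparently do so, producing small but well-formed swimmers that exaggerate percentage survival, and yours might too.

However, your decision turns on some versus none. Splitting can make one swimmer into three, but it can't make a swimmer out of dead tissue. Whole or partial, any swimmer answers your question.

So yes, the ordinary count will do. We will examine the films for normally shaped bodies swimming forward, disregard those that merely spin or beat their cilia, and tell you whether each mesh produced any.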